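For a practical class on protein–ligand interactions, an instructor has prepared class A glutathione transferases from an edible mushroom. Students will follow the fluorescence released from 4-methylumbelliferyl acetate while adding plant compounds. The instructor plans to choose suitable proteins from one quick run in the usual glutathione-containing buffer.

That single run could reject useful proteins. Fungal class A transferases can split this ester slowly on their own, and glutathione stimulates some but suppresses others below detection. Try each at 2 µM with 200 µM ester for an hour, once with 5 mM glutathione and once without. Judge each run against its own enzyme-free blank, accepting a clearly steeper initial slope in either. Students should then measure binding by inhibition in the glutathione-free buffer. Few species have been examined, so rehearse with the mushroom proteins beforehand.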